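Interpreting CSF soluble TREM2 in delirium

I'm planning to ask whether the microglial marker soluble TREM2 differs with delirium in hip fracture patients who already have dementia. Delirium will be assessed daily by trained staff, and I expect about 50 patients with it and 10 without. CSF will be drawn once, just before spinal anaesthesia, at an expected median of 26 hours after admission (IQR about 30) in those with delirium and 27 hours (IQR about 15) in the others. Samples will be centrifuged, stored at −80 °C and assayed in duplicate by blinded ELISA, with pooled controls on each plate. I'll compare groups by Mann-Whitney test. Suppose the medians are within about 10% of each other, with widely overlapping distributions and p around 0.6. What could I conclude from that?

The wait before sampling could matter if soluble TREM2 changes after a fracture. However, the median waits differ by only an hour, so even a drift of 20% per day would separate the groups by less than 1%. The wider spread in the delirium group corresponds to a standard deviation of roughly 0.9 days, adding about 0.17 log units of scatter at that rate. Combined with an assumed between-patient standard deviation of 0.5, this raises the total only to about 0.53. A tail of long waits might shift the median by several percent, but concealing a large difference would require a steep time course acting in just the right direction. That is unlikely, and plotting concentration against wait would provide a check.

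Precision is the larger constraint, because only ten patients lack delirium. With a log standard deviation near 0.5, the standard error of the group difference is roughly 0.17, giving a 95% interval of about 1.4-fold either way. An observed ratio of 1.1 would thus be compatible with approximately 0.8–1.55. Reliable detection would need a true increase of about 60–70%. Duplicate ELISA error of perhaps 5–10% adds little beside this.

A single preoperative sample also precedes any delirium that begins after surgery. If half the cases began later and had no earlier rise, the group difference would be roughly halved. This limits the claim to preoperative concentrations, and existing and later-onset delirium are worth describing separately.

The supported conclusion is that preoperative CSF soluble TREM2 shows no detectable association with delirium in these patients with dementia. A large difference, such as a doubling, is unlikely, while a modest one remains possible, and variable waiting time is an improbable explanation. The result should be reported as a ratio with its confidence interval, without claiming equivalence or that microglia play no part in delirium.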